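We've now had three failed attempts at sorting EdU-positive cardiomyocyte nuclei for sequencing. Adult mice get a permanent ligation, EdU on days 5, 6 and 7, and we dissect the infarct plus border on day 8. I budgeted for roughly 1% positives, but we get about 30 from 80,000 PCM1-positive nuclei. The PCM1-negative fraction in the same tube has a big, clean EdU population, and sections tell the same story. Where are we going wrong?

You are most likely labeling too early. After permanent ligation, adult cardiomyocyte DNA synthesis can peak around days 12 to 15, well after nonmyocyte proliferation, so your 0.04% is believable for days 5 to 7. The bright PCM1-negative population shows that delivery and detection work, and the sections argue against losses during sorting. I wouldn't repeat this design, since collecting 1,000 positives would take about 2.7 million myocyte nuclei, or over 30 of your preparations before losses.

Even those 30 may include nonmyocyte contaminants or doublets. Sort any leftover positives onto a slide and check for single nuclei with a PCM1 rim. Then choose according to your question.

1. If you need the native adult response, inject 200 µg EdU intraperitoneally daily on days 12 to 15 and dissect on day 17. Yield may rise roughly tenfold, but budget nearer 0.5% than 1%. This timing applies to young adult male FVB/NJ mice and may differ in yours, so check neighboring windows on sections. Alternatively, give EdU by osmotic minipump through weeks two and three, since each injection labels for only an hour or two. Measure the yield in two or three hearts, then snap-freeze and pool infarct and border zones accordingly. Use strict singlet and DNA-content gates, sort into plates, and collect ploidy-matched EdU-negative myocyte nuclei for comparison. Most positives will reflect polyploidization or binucleation, and many will have stopped cycling before collection.
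2. If you need proliferating myocytes, use mice ligated on postnatal day 1 and collected within a week, with age-matched shams. This is my pick for getting thousands of nuclei from dividing cells, although normal binucleation contributes increasingly from about postnatal day 4.
3. If you need more cycling adult myocytes than later labeling provides, use a driver such as activated YAP or cyclin D2, accepting that it will shape the expression profile.
4. If you mainly want the border zone injury response, drop EdU and sequence PCM1-positive nuclei directly. You already have plenty.

Before pooling valuable hearts, make a test library from a similarly small number of your EdU-positive nonmyocyte nuclei, alongside nuclei that skipped the click reaction. Standard copper click chemistry damages RNA and DNA, so you may need low-copper picolyl azide detection, with RNase inhibitor for RNA work.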